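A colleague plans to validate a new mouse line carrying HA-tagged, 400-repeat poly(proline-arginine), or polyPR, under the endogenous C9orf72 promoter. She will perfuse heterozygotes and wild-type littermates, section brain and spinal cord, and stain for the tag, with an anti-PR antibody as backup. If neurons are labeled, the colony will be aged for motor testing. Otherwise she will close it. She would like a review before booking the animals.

The rule for closing the colony needs to change. In one heterozygous line of this design, both stains miss polyPR at six months, yet the line makes the protein and later loses motor neurons. The reason is unsettled, but the backup antibody clearly offers no guarantee.

She should reserve unfixed tissue from each mouse, homogenize it in RIPA buffer with 2% SDS and inhibitors, sonicate, and spin at 13,000g for 20 minutes at room temperature. The supernatant goes into a Meso Scale Discovery sandwich immunoassay, with anti-PR PR32B3 at 2 µg/ml for capture and detection. Wild-type lysate sets background, and poly(glycine-arginine), or polyGR, lysate checks specificity. This detects polyPR at three months, though it has not been shown to outperform staining at the same age.

HA-tagged polyGR sections should accompany her slides to confirm that the tag stain works. Two negative assays call for checks of transcript, repeat integrity and assay sensitivity. If only the lysate is positive, she should record polyPR as expressed with unknown localization and age the colony.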